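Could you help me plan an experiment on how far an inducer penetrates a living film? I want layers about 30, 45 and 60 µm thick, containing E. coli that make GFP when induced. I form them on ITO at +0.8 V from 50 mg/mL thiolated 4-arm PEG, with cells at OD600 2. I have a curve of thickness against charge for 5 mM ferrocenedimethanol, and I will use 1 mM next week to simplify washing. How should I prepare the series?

The usual approach would be to read three charges off your curve, but that curve will not transfer to 1 mM. Below about 2 mM, a bath containing live cells passes charge while building very little gel. The bacteria probably return oxidized mediator to its reduced form before it reaches the thiols. You could end up comparing induction in three nearly bare electrodes, even at OD600 2.

Stay at 5 mM and accept the extra washing. There, oxidant delivery is fast enough for time to control thickness, roughly as h ≈ 60 µm × √(t/60 s). Try 15, 34 and 60 s, refining these times with your own curve. Keep the wait between loading and deposition constant, since settling changes how many cells are caught.

Label about 0.1% of the PEG with a red fluorophore and measure each rinsed layer by confocal microscopy, because GFP cannot show empty gel. Use these measured thicknesses in your penetration analysis. If you must use less mediator, first verify with cells present that thickness still rises with charge.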